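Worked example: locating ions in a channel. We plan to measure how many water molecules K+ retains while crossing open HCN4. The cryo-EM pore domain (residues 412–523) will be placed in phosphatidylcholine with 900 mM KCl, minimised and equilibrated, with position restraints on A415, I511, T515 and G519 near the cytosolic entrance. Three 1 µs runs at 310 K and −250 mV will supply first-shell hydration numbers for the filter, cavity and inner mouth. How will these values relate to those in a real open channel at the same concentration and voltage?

A potassium ion exchanges its first-shell waters within picoseconds in solution, so its hydration mainly reflects the local pore width and nearby oxygen atoms. The comparison therefore depends on whether the model preserves those surroundings.

Without its voltage sensors and C-linker, the pore could relax, narrow and expel water. To spoil the result, the inner gate would have to contract enough to press on the ion's first shell. However, the restraints on I511, T515 and G519 hold the S6 gate region in its open geometry, while A415 anchors the neighbouring helix. Side chains can still move, but collapse and sustained drying are unlikely, and the filter remains free to adjust around passing ions. Pore radius and water occupancy will confirm this directly.

An ion also spends most of its passage waiting at favourable sites. HCN conductance is low, and roughly 1 pS at 250 mV corresponds to only one or two crossings per microsecond. Fleeting barrier positions will therefore be thinly sampled, but regional averages draw on long residence times and many water exchanges, so they need far fewer crossings than a conductance estimate would.

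The values should be a reasonable approximation to those of a real open channel at 900 mM and −250 mV, within ordinary force-field accuracy. As rough estimates, K+ should retain a bulk-like six to seven waters in the inner mouth and cavity, falling to about three to five at filter sites, or somewhat fewer at the tightest point, as carbonyl oxygens replace water. The filter values will be the least exact, but the pattern of partial dehydration there and nearly full hydration below it should hold.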